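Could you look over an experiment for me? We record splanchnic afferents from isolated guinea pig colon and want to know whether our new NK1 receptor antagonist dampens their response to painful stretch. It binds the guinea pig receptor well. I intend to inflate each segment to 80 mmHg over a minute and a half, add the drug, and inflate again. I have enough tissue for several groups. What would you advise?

Replace the test inflation with one slow climb from 0 to 120 mmHg lasting about 10 minutes. Quick inflations probably release too little substance P to give an antagonist anything to block. In mice, the long, strong stimulus makes roughly a third of the response NK1-dependent.

Add atropine and nifedipine, each at 10 µM, to quiet the muscle. The mouse pump rate is 1 mL/h, so use pilots to scale it to your larger segments, then hold it constant. Obtain two stable responses to gentle 0-40 mmHg ramps. Next, give each segment vehicle, your drug or 10 µM aprepitant, and keep it present during the long climb.

Subtract resting firing, divide by the peak increase on the second gentle ramp, and multiply by 100. Compare areas under the pressure-response curves, checking that compliance is unaltered.

Support for this approach is limited, and it may not transfer to guinea pigs. Aprepitant is your check: unless it lowers firing, you cannot call your drug inactive. Keep quick inflations as a separate test for general nerve suppression.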